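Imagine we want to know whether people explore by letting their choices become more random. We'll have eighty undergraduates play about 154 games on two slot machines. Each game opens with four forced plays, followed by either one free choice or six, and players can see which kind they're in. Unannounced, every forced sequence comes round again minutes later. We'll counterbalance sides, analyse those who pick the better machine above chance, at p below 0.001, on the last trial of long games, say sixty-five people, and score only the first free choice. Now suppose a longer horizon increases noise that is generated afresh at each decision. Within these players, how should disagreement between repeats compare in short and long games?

We should see more disagreement between repeats in long games than in short ones. At the first free choice, both presentations have supplied the same evidence. Anything fixed by that evidence, such as a preference for the higher average or the less familiar machine, pushes the player the same way twice. Fresh noise is drawn separately each time, so more of it makes the two choices more likely to differ.

If a player picks one machine with probability p, two independent choices disagree with probability 2p(1 − p). For illustration, if extra noise moves p from 0.9 in short games to 0.8 in long ones, disagreement rises from 18 to 32 percent.

We might wonder whether players recognise a repeat and copy their earlier answer. But the repeats are unannounced and minutes apart, among about 154 similar games, so recognition should be rare. Occasional copying would lower disagreement a little at both horizons. To erase the difference, it would have to be common and concentrated in long games, which we have little reason to expect.

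Because we score only the first free choice, the extra outcomes seen later in long games cannot influence that game's score. We can calculate the two disagreement rates for each of our sixty-five players and compare them as pairs, expecting the long-game rate to be higher on average.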